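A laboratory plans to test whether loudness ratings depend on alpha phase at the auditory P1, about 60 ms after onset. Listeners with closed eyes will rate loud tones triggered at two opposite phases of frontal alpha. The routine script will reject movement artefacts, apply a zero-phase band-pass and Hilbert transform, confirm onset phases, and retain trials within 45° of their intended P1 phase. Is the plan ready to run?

Consider how trials qualify. They are selected on a quantity calculated from both earlier and later samples, just ahead of a large disturbance. Such a quantity can describe the disturbance more than the state preceding it, so a selection rule based on it may discard sound data.

The disturbance here is the later response to the tone. Probably because it spreads backward through the filter, conditions that begin opposite can appear only some 40° apart at P1, although causal estimation puts them about 170° apart. In this system the shift mainly affects trials whose positive P1 is aimed at a trough. The script would therefore tend to empty one condition, and the laboratory might decide that troughs cannot be hit.

The plan needs changing. Its onset check offers no protection against the collapse, and the rejected trials need not be misses. Remove the P1 exclusion rule and evaluate targeting at onset. For both time points, Fourier transform a raw window ending there, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass spanning 0.75 to 1.25 times the listener's alpha frequency, invert, and take the last sample's angle. Relate the ratings to these phases, treating the P1 value as the course the prior rhythm was on.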